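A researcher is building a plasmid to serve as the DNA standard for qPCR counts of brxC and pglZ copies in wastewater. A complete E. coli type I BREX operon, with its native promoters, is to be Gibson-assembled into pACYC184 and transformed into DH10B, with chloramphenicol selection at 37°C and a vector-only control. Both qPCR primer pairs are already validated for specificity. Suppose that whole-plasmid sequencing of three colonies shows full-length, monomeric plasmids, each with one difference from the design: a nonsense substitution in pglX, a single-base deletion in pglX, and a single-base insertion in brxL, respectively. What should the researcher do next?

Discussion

The first question is what three different disabling mutations mean. Assembly or PCR errors could produce them, but a stop or frameshift in every clone suggests that the intact operon burdens DH10B and that damaged copies were favoured. That would matter for a phage defence experiment. A qPCR standard, however, only has to supply the two amplicon sequences in known numbers. The changes lie in pglX and brxL, so every clone still carries one correct copy each of brxC and pglZ.

Next, consider whether the plasmid could change during scale-up. Continued selection might favour a deletion that removes a target, but all three plasmids are full length and monomeric, and any burden has probably been relieved already. A single preparation will also last a very long time, since a nanogram of a plasmid this size contains roughly fifty million copies.

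The chemical and physical state of the purified DNA comes next. PglX is an adenine methyltransferase, so the brxL mutant may yield methylated plasmid, but PCR polymerases copy through methyladenine readily. Supercoiling matters more, because closed circles can amplify poorly in early cycles, shifting the standard curve and inflating counts from fragmented wastewater DNA. One cut outside both amplicons removes that risk.

Finally, something else may reach the tube. Because pACYC184 has a low copy number, sheared host chromosome can make up an appreciable share of the preparation. DH10B has no BREX operon to contribute targets, but its DNA would be counted as plasmid when mass is converted to copies. The host fraction of the existing sequencing reads gives a rough indication of whether a correction is needed.

The researcher should go ahead with the pglX nonsense clone, without repairing it or screening more colonies. Linearise the sequenced preparation at a unique site outside the amplicons, quantify it fluorometrically with allowance for any substantial host DNA, and make the dilution series. I am highly confident that the mutation will not affect either count.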